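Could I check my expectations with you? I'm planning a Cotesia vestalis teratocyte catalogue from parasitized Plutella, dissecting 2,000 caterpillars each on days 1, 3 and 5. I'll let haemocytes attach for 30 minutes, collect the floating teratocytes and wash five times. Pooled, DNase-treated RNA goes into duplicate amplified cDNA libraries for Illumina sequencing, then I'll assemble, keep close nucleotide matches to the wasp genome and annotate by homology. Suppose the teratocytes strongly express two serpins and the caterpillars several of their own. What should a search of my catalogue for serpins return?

Separation by adherence relies on haemocytes sticking while the wanted cells float. Teratocytes suit this approach, but some haemocytes adhere poorly, particularly after parasitism, and fat body fragments may survive washing. Some caterpillar serpin RNA could therefore be amplified and assembled.

To mislead, however, those sequences must also pass the genome filter. Such filtering works when the two organisms differ substantially at the nucleotide level, and wasps and moths have been separate for roughly 300 million years. Their serpins remain recognisable as proteins but should not give close nucleotide matches over any substantial length, or readily assemble together. Even considerable carryover would mainly waste reads. Bracovirus transcripts from infected host cells could pass, because the provirus resides in the wasp genome, but the caterpillar's own serpins would not.

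The search should return the two wasp serpins, with the caterpillar serpins excluded. Strong expression makes their recovery likely, assuming the reference genome contains both loci. Each may appear as several fragments or isoforms, so hits should be grouped by locus, and weakly expressed wasp serpins may also appear. A best protein match to a moth serpin would not by itself indicate host origin.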